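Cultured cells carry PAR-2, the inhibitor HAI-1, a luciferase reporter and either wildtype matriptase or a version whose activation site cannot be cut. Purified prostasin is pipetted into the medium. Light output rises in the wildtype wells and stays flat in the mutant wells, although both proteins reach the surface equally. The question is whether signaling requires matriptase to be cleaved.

The prostasin here has no membrane anchor. Light output depends on both matriptase's competence and a stimulus it can use. Cleavable matriptase responds to soluble prostasin, whereas the weaker zymogen probably needs its partner in the same membrane, though that explanation is unproven. Flat output therefore cannot establish that cleavage is required.

It follows that you should cotransfect full-length, active, anchored prostasin, holding HAI-1 constant, and calculate:

Induction = (firefly/Renilla with matriptase) ÷ (firefly/Renilla without matriptase), within each prostasin condition.

Expect zymogen-locked R614Q to roughly match wildtype, with inactive prostasin leaving both near background.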